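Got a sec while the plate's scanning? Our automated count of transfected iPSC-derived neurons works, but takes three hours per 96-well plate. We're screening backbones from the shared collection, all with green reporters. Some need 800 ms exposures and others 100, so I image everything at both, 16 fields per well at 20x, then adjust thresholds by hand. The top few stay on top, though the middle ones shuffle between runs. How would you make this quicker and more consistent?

Check the maps first, since even closely related GFPs can give different counts at equal delivery because dim cells fall below threshold. To rank backbones, give them one identical bright reporter and Kozak context. If that's too much cloning, shortlist within each reporter group and move just those finalists, so a dim GFP doesn't eliminate a good backbone.

Promoters affect brightness too, so I'd spike the same red nuclear reporter into every transfection, at about a tenth of the DNA, count red nuclei, and measure green within them.

For speed, try four fields at 10x with 2x2 binning, which covers about the same area. Use one green exposure that leaves the brightest construct unsaturated, check that the dimmest still clears background, and autofocus once per well.

Replace hand thresholds with a fixed rule, such as the 99.5th percentile of green in red-only wells, and normalise to a reference backbone on each plate. Validate on one plate scanned both ways, and treat middle rankings that still shuffle as ties.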